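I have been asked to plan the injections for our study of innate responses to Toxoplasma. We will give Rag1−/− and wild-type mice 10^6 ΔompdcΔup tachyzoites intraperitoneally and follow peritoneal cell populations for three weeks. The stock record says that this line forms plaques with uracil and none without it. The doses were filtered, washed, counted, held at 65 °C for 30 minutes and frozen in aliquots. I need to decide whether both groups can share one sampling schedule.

My first thought is whether the dose could grow in mice that have no mature T or B cells. A live uracil auxotroph can do that without reverting, probably by scavenging traces of host uracil, and a blank plaque assay would not warn me. With a live inoculum, I would titrate uracil against a strain these mice tolerate, such as cps1-1, before promising anyone a three-week sample.

These doses, however, spent half an hour at 65 °C. That kills tachyzoites, and no amount of uracil will make a dead parasite divide. The concentration that rescues the living stock has no bearing on this experiment, so I do not need to measure it.

I will use one schedule for both genotypes. Each mouse gets 10^6 parasite equivalents from the same batch, mixed well before injection, and controls get buffer alone. I will collect lavage from separate groups on days 2, 7 and 21, with our normal welfare checks. I can interpret the results as responses to a fixed dose of killed material.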